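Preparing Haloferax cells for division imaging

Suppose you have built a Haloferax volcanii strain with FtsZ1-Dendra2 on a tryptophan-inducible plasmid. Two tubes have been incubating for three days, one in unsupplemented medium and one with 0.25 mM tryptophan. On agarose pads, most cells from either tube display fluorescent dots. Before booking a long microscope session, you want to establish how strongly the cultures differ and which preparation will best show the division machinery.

Judge the cultures by how bright the dots are and whether they disappear during growth. The promoter leaks in stationary phase, and a little FtsZ1 probably suffices to form a dot. Uninduced cells usually contain several small ones, while induced cells tend to contain one large focus about ten times brighter. Counting positive cells conceals this difference.

1. Prepare precultures without tryptophan. The strain needs trpA on its chromosome or plasmid, because feeding an auxotroph tryptophan also induces the fusion.
2. Dilute into fresh medium and allow 12 to 18 hours for a low baseline. Induce parallel tubes at dilution with concentrations between 0 and 0.25 mM. Also regrow the previously induced culture with tryptophan to follow its foci.
3. Fix illumination, exposure and gain for all samples. The settings must capture at least a tenfold range without saturating bright foci.
4. Present images on a common display scale. If uninduced cells look empty, add a labelled panel with its maximum near one tenth of the induced maximum above background, then refine it from your measurements.
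5. Report dot number, size and intensity alongside the fraction of cells with dots. Keep rings in a separate category. Subtract background from each cell's mean pixel value, and plot the results logarithmically with plasmid-free cells for comparison.
6. Image at 0, 6, 12 and 18 hours after dilution. Expect uninduced dots to give way to midcell rings in about 6 hours and to vanish by about 12, although faint rings can remain. Under continuous induction, something approaching half the cells may retain foci at the final time point.
7. If single bright foci persist, lower the dose or shorten induction. Even mild continuous induction can create probable inclusion bodies, making these cells a poor guide to normal localization.

The ratio and timings rest on little evidence, and aggregation has not been confirmed biochemically. Check them with your own replicates on a single plasmid backbone. Freely soluble or scarce proteins may form few foci or none.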